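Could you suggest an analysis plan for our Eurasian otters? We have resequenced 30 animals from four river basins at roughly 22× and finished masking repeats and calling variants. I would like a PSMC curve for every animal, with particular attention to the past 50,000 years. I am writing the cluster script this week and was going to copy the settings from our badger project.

Make the script run every otter three times, so that you can choose the time intervals separately for each animal. Vary only `-p`, using `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`.

Any single copied setting is risky. The first pattern can inflate one recent interval into an apparent boom and crash. The others subdivide the youngest interval, which may cure one otter and give its neighbor a new spike. They can also be wrong together, so never drop the first.

Plot each trio together. Divide each recent interval's effective size by that of its higher neighbor, and take the run whose largest ratio is smallest. No cutoff has been validated. Stay with the unsplit run when none spikes, and leave rises covering several intervals alone. If all three spike, that period remains unresolved.

Next, verify that older history matches across runs and that otters from one basin look alike, then bootstrap your selections. Differences between basins must also appear under a common pattern. Publish the rule, choices and alternatives, compare the young end with SMC++, and disregard roughly the latest thousand generations.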